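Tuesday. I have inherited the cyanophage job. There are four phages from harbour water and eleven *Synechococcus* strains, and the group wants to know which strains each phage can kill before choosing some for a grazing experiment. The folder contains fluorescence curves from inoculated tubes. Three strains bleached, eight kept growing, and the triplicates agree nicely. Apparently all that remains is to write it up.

Can I call those eight resistant? All three replicates were tubes, so they would share any blind spot. With *Ostreococcus*, a virus can clear a lawn of cells that look untouched in liquid, and occasionally it is the other way round. I don't know how far that carries over to cyanobacteria, so I need to test all eleven both ways.

I'll use one lysate per phage and one starter per strain, under the same light and temperature. Lawns get exponential cells in 0.15% agarose, two 3 µl spots and a reading at seven days. Tubes get about 10^6 cells and 10^7 particles per ml, with fluorescence divided by control readings over fifteen days.

A cleared spot might just reflect concentrated lysate, so wherever the answers differ I'll dilute and look for separate plaques. I also want ln(final/initial particle concentration), checking any rise by titration on the isolation host against a cell-free control.

My write-up will keep lawns, tubes and production apart. If a strain won't grow in agarose, I'll vary its dose in tubes and claim nothing beyond liquid.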